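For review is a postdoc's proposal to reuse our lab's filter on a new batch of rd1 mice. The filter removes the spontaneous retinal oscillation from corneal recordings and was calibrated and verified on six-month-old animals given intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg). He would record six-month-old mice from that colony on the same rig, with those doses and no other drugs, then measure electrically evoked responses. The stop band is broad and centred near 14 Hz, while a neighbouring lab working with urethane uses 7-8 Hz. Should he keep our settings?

He should keep them. A borrowed filter goes wrong when it is calibrated under one anaesthetic and used under another. In adult rd1 mice, the corneal oscillation forms a peak near 7-8 Hz, about 1 Hz wide, under urethane. Under ketamine/xylazine it falls at roughly 10-15 Hz and is about 5 Hz wide. Adopting the neighbours' band would leave most of his oscillation untouched.

His proposal involves no such transfer. The calibration and the experiment share their drugs, doses, colony and age. A centre near 14 Hz is also what six-month-old rd1 mice give under ketamine/xylazine, compared with about 10 Hz in young animals. The two labs can both have correct settings.

He can follow the ordinary procedure:

1. Anaesthetise each mouse with the stated intraperitoneal doses, keep it warm, and monitor depth. Spontaneous breathing is sufficient.
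2. Plan for about an hour of recording. Give 10% ketamine top-ups as needed and note their times, since depth fluctuates with them.
3. Keep to the stated drug list. Diazepam shrinks and narrows the rd1 peak, so benzodiazepines stay out.
4. Place the corneal electrode and run the stimulation series in darkness, saving the raw traces.
5. Apply the existing filter identically to every trace, average the repeats for each stimulus, and measure the evoked responses.
6. Report the anaesthetic, age and stop band with the results.

It has yet to be settled which lab's spectrum lies closer to that of a conscious mouse, but the answer would change nothing here. He needs to remove the rhythm present under ketamine/xylazine, and this filter is already verified for exactly that. No urethane group or new calibration is needed, and the proposal is approved as written.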